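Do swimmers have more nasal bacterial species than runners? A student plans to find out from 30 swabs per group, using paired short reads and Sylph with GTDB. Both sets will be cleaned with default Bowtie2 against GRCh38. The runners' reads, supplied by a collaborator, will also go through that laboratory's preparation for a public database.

**1. What could make the swimmers look richer even if the groups are alike?**

Unequal host filtering could. If the runners' preparation is a very-sensitive-local, unpaired Bowtie2 pass, about two in every three species detected per sample will disappear. Overall composition barely responds, and viral simulations show almost no loss, so neither would warn her.

**2. How should she measure and investigate this?**

She should strictly refilter 5 to 10 swimmers' samples, profile both versions alike, and compare counts. A fall does not tell her which count is right. She should first try mapping the discarded reads to T2T-CHM13 and a few lost species, preferring default-cleaned data only if the reads suit the bacteria better and are dispersed over their genomes.

**3. What should she deposit, and what should she compare?**

She should deposit reads filtered with Bowtie2 `--very-sensitive-local` against T2T-CHM13, with mates unpaired and both removed if either aligns. She should compare only identically filtered groups, requesting the runners' earlier files if necessary, and name the settings and reference with each count.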